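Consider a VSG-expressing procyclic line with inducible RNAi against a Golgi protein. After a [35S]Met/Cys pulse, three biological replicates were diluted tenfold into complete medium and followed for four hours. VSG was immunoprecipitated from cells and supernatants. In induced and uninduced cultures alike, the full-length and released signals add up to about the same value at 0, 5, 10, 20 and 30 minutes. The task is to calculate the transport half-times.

The steady sum over the first half hour shows that dilution ended the pulse. In some related lines, label keeps entering protein during that interval, raising the total and concealing precursor loss, and their chases need cycloheximide from the outset. These cultures show no such gain, so the zero samples are valid references and no drug is needed. Divide each full-length signal by its starting value, fit F(t) = exp(−kt), and report ln(2)/k with a confidence interval for each condition. Treat any half-time beyond four hours as an imprecise extrapolation.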